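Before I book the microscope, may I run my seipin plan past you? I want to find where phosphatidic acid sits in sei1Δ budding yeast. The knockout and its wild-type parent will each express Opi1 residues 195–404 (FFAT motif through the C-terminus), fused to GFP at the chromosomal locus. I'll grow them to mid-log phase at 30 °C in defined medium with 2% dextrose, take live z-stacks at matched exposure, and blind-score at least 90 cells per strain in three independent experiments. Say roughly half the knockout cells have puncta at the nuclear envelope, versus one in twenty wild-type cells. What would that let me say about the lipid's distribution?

I first want to work out what would hold this fusion at the nuclear envelope. Full-length Opi1 has two anchors there. Its FFAT motif, near residue 200, binds the ER protein Scs2, while a basic region within roughly residues 103–189, usually called Q2, binds phosphatidic acid (PA). A fragment running from 195 to 404 keeps the Scs2 anchor and omits the established PA-binding region.

So could Scs2 binding alone give puncta in half the knockout cells? It would only require Scs2, or the membrane carrying it, to become locally concentrated. That seems quite plausible, since losing seipin produces abnormal ER–droplet junctions and tangled membrane beside the nucleus. PA might also accumulate there, and might even help organise those sites, but this fragment could give the same picture with no PA enrichment. Half versus one in twenty would be a convincing difference in localisation, with Scs2 recruitment the likeliest explanation.

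I also wonder about the chromosomal placement. If the fragment replaces the only OPI1 copy, I would expect loss of normal repression of INO1 and other phospholipid synthesis genes. Both strains would share that defect, so it wouldn't explain their difference by itself, but you would be comparing them with lipid metabolism already altered.

I would conclude only that seipin loss redistributes an FFAT-containing Opi1 fragment into nuclear envelope puncta, which doesn't tell you where PA sits. Before booking, I'd switch to Opi1 Q2–GFP, expressed from a separate locus with OPI1 intact, alongside a version with its PA-binding basic residues mutated. I'd confirm with GFP–Spo20(51–91) and include a general ER membrane marker to check whether bright spots simply contain more membrane. Puncta enriched over that marker with both sensors, and lost with the binding mutant, would support local PA accumulation. Your present fragment would then make a useful control for Scs2-driven recruitment.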